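An immunologist would expect the loss of two T cell subsets to hurt at least as much as the loss of one. In virus-infected mice, however, single depletion can reduce survival while double depletion largely spares it, for unknown reasons. The doubly depleted animals can still be slow to regain weight.

Protein engineers likewise find that a receptor's full outer region can display badly on yeast, whereas a version stripped of a small hydrophobic stretch displays well. The stretch probably causes aggregation. In each field, what remains can matter more than what was taken.

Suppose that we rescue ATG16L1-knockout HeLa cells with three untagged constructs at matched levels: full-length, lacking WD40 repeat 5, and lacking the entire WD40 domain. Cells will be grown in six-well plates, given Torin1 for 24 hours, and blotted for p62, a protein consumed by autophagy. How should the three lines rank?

The series includes a partly dismantled assembly. Such intermediates can fare worst, since their surviving components may interfere with machinery that works without them. The six-repeat remnant parallels the unopposed T cells or the hydrophobic stretch, in pattern if not in mechanism. Expect p62 to stay high in the repeat 5 line and fall in the other two. Like survival in the mice, that final reading could conceal a slow response.

Removing one repeat can virtually eliminate canonical LC3 lipidation, and repeat 2 loss can stop FIP200 binding with its site intact, possibly through misfolding. Removing the domain is less severe, yet can delay p62 loss from about three hours to 24 and leave basal turnover near knockout levels. Not every laboratory finds such defects, so verify them. Include the knockout, follow p62 and LC3 flux at 0, 1, 3, 6, 12 and 24 hours, and test FIP200 binding. Compare long-lived protein degradation between untreated lines directly, without normalizing each to its own control.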